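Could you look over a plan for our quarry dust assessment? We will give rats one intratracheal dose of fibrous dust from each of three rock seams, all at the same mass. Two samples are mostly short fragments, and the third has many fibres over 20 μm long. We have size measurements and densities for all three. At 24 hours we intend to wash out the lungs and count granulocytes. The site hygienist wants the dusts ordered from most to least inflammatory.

The change that matters most is to examine unlavaged lungs at 24 hours as well. A wash collects only loose cells from airspaces it can enter. Your long-fibre dust could leave regions so congested and thickened that they return few cells, which could put the worst dust below the others.

1. Before dosing, assign separate lavage and histology rats within every group, with the same dose and timing. Include vehicle, short-fibre and long-fibre controls. If rats are limited, consider tying off one lung for sections and washing the other with less fluid.
2. Match or report fibre number, since equal masses can differ severalfold. Divide dose mass by mean fibre mass, which is density × π × diameter² × length / 4.
3. Wash three times with cold saline and record the volume returned. Mice take 0.8 mL per wash, so substitute your facility's rat volume. Multiply total cells by the granulocyte fraction.
4. Instil the unwashed lungs with 10% formalin, embed the lobes flat, and stain 4 μm sections with haematoxylin and eosin. Sample every lobe because lesions are patchy.
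5. Score coded slides on a scale agreed beforehand for infiltrates, early granulomas and interstitial thickening, including around bronchioles and vessels.
6. Give the hygienist a firm order where counts and scores agree. If a dust causes severe lesions with a modest count, the count is probably too low. Report its position as tied or unresolved and show both results. Describe a dust as weakly inflammatory only if both are low.

Distrust the lavage order if your long-fibre control shows up only in tissue. Check fluid return wherever the readouts conflict, although a normal return cannot exclude trapped cells.

The evidence for this bias is limited and comes from mice, and its mechanism is unproven, so apply no correction factor. Long-term risk also depends on biopersistence and worker exposure.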